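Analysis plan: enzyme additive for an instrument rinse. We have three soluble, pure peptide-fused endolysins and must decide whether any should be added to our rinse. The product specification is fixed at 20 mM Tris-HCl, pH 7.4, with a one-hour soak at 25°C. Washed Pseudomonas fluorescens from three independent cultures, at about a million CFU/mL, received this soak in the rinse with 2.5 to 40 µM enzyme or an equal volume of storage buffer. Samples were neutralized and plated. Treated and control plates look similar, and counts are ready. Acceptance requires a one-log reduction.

The cells were exposed in the product's fixed formulation, at its working temperature and contact time. A negative in Tris at pH 7.4 can mislead when that buffer stands in for all the conditions an enzyme might be used in, because a fusion may kill in another buffer, at higher pH or after longer exposure. Here the assay conditions are the conditions of use. Activity elsewhere would not change the decision, so the ordinary comparison with controls is sufficient and no further buffers will be tested.

1. Check that control counts remain near the starting density after the soak. Exclude and repeat any run in which controls also died.

2. Convert colonies to CFU/mL by multiplying by the total dilution factor, including neutralization, and dividing by the plated volume in milliliters. For empty plates, use the detection limit and report the resulting reduction as a lower bound.

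3. For each enzyme, dose and culture, calculate log reduction as log10(control CFU/treated CFU), using the storage buffer control from the same culture and soak.

4. Report the three values, their mean and their spread. Independent cultures are the replicates, so average any duplicate plates first.

5. Compare the mean at every dose with the one-log requirement, since the highest dose need not perform best. Repeat any test whose cultures fall on both sides of the threshold.

6. Advance a candidate that consistently passes to testing on instrument surfaces, with the expected soil and strains. Reject a candidate for this rinse if it falls short at every dose.

If the counts bear out the appearance of the plates, all three will be rejected. The report will state that they did not achieve a one-log reduction of this strain in the specified rinse within one hour at 25°C. It will make no claim about their activity in other formulations.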